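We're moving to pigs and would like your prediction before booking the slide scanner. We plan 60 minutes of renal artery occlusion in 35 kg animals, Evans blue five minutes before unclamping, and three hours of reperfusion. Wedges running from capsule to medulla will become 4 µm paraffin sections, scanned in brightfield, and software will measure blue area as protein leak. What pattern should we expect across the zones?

Your software can measure only the colour left in a few micrometres of dehydrated, cleared tissue. A specimen can be saturated to the eye and still yield almost colourless slices. It may be that each slice absorbs too little light, or that dye is lost on the way to wax, but the cause hasn't been established.

My forecast comes from qualitative observations in rats, so treat it as a suspicion for pigs. I would expect a dark blue kidney whose sections show blue vessels and red cells, with little or nothing in the tubules. Your blue area would then follow blood that came in after the injection. Congested zones would rank as the leakiest, while zones with protein-filled tubules and few distended vessels would rank low.

Have the software measure leak on albumin-immunostained slides, and use the dye for whole-organ leak and the pattern of reperfusion. Choose an antibody that recognises pig albumin, and dilute it until nonischemic kidney shows only light staining in vessels and small tubular droplets. Quench peroxidase, and include injured sections given no primary or DAB alone, because trapped blood can produce brown too. Before booking the full run, photograph one bisected kidney and scan a stained and an unstained section side by side. If pigs resemble rats, tubules should be brown in one and clear in the other. Mask out vessels and droplets, and report albumin-positive tubules as a percentage in each zone.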